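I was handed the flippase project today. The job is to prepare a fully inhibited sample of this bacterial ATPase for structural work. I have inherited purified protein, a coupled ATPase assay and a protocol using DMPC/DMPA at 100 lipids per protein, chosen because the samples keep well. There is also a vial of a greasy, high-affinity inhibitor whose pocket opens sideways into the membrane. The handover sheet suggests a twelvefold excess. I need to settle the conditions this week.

Twelvefold sounds generous, but it only counts molecules in the tube. These have to enter the bilayer before they can bind, and our lipids were picked for shelf life. Such a compound can need around 30 times the dose in DMPC/DMPA that it needs in a native-like membrane. My working expectation is therefore that the suggested sample would be about as active as its control.

First, I will split one protein batch between the inherited mixture and POPE/POPG (4:1), which approximates the E. coli inner membrane. Both get 100 lipids per protein.

Second, I will add 1, 3, 10, 30, 100 and 300 inhibitors per protein, since ending at 100 could miss the response. Every tube gets one hour at room temperature before the assay, and each series is normalized to its own solvent control.

Third, I need the maximum membrane mole fraction, R/(R + L), with R inhibitors and L lipids per protein. Twelvefold gives 11%, and 300-fold gives 75%. At the latter loading I could be aggregating protein or wrecking vesicles, so I would rather change lipids than push the dose.

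Fourth, if potency differs, I will make protein-free vesicles of each mixture in heavy water, with one drug per five lipids, and record proton magic-angle-spinning NOESY spectra at mixing times of 50 to 400 ms. Weaker cross peaks between drug and acyl chains would support poorer penetration, though mobility affects them too.

Finally, I will adopt whichever mixture responds at a low dose and keep that verified ratio. A switch means rechecking basal activity and the spectral fingerprint, and recording a fresh inhibitor-free reference. Matching fingerprints would not show matching sensitivity.

I should treat thirtyfold as a loose guide with little evidence behind it. Poor penetration is unproven, and my two mixtures differ in headgroup, chain length and saturation, so I will not learn which property matters.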